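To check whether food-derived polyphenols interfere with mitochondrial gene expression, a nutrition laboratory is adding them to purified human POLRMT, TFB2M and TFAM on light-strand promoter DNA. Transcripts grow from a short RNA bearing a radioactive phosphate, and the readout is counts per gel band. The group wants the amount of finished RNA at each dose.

Each primed chain inherits one label, so finished RNA equals total primer concentration × full-length counts ÷ all lane counts, free primer included. Yield thus depends on productive priming as well as on dose.

Use the 5′-phosphorylated +1 to +3 trinucleotide, which extends well even though its bases are identical. A dinucleotide diverts label into slipped and dead-end products, while the seemingly better-anchored +2 to +4 trimer primes poorly. Their cost in yield is unquantified. Before dosing, confirm that your trimer gives full-length RNA with four NTPs and no ladder with the repeated nucleotide alone.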